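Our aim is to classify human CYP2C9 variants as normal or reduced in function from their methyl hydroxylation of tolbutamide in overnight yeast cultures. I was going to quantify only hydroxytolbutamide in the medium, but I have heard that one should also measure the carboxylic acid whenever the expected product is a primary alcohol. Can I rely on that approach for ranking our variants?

It is a sound precaution, though its effect on your ranking needs checking. Without it, grass CYP81s that oxidize pinoxaden look inactive in day-long cultures, whose medium shows acid but no alcohol. CYP2C9 with tolbutamide need not follow suit.

Compare wild type and empty vector at 3 and 24 hours, monitoring [M+H]+ 287.106 for alcohol, 285.090 for aldehyde and 301.085 for acid. If P450-dependent acid appears, calibrate alcohol and acid separately and rank by their molar sum while it is still rising steadily. Retest apparent null variants in microsomes before classifying them.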